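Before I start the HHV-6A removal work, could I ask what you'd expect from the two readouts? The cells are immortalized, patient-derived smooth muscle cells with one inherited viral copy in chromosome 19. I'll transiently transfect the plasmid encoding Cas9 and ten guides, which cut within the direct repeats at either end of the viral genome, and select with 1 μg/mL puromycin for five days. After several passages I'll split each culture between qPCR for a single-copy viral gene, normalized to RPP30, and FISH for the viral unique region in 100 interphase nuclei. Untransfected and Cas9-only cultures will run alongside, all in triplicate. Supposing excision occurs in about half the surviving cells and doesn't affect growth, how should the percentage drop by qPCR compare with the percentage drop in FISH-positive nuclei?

I'll begin with what each assay counts. With one viral copy per cell, qPCR normalized to RPP30 measures the average number of copies remaining, and FISH measures the fraction of cells retaining one. Cutting in both direct repeats releases the whole unique region, so a successful cell loses both targets together. The two measures should therefore track each other unless the released DNA persists.

Could it reintegrate elsewhere? It could occasionally, since Cas9 leaves repairable ends. However, capture of a fragment of roughly 150 kb should be much rarer than its loss, and it would have to happen in a sizeable share of edited cells to move the result beyond the assay noise. Even then, an intact reintegrated copy would score in both assays, shrinking both drops together without separating them.

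I also wonder about excised DNA lingering as a free fragment or circle, which could register in qPCR while being scored less reliably by FISH. That could matter just after transfection. Here, though, selection is followed by several passages, and I would not expect the DNA to replicate without viral reactivation, for which these cells are an unlikely host. Roughly five to ten doublings would dilute it about thirty to a thousandfold, even without degradation, leaving a few percentage points at most.

I therefore expect both readouts to fall by about 50%, with qPCR at about half the control value and about half as many FISH-positive nuclei. I would express each relative to the Cas9-only cultures, which should resemble the untransfected ones, because FISH will miss some copies. If 90% of control nuclei are positive, for example, about 45% should be positive after editing. Counting 100 nuclei gives a standard error near five percentage points, and the qPCR shift is only one cycle, so a gap of roughly ten points in a single culture would still be consistent with agreement.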